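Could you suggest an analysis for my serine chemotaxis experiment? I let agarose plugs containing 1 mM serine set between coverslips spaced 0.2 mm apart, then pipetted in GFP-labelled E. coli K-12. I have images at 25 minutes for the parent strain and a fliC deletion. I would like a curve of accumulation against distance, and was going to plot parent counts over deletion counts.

Your images record where loading put the cells as well as where they swam afterward. The incoming suspension probably leaves a still, cell-free layer against the agarose. Crossing takes about t = w²/(2D), so an illustrative 50 µm costs swimmers seconds, but fliC cells (D about 0.2 µm²/s) nearly two hours. Expect their profile to start near zero and climb to a plateau, which would make your ratio large even without chemotaxis.

1. Replace the denominator with swimmers. Run the parent against buffer plugs and a motile tsr mutant against serine, also at 25 minutes.
2. Image opposite sides of about four plugs per condition.
3. Count in bands no wider than 10 µm, starting from the gel boundary itself.
4. Divide each profile by its distant plateau, then divide the parent's serine profile by each swimming control.

The evidence for this gap comes from one chamber design, so check yours by loading fliC cells around a buffer plug. An immediate empty band that swimmers can enter points to loading.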